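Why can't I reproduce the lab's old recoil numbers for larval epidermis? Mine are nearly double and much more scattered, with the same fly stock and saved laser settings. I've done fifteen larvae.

My first suspect is a difference in analysis or timing, since that can both double the speeds and increase scatter. The quickest test is to run a few old raw movies through your analysis. If you get doubled values, look at the first two causes below. If you recover the old values, look at your acquisition and preparation.

1. Recoil may be defined differently. The separation speed of two vertices is twice the average speed of each. Recoil also slows rapidly, so using the first frame gives higher, noisier values than averaging over several seconds. Match the old definition and time window.

2. The calibration may be wrong. Check pixel size, binning and actual timestamps, including any pause during cutting.

3. The larvae may be moving or compressed. Muscle contractions add apparent recoil, and coverslip pressure changes tension. Look for movement far from the cut, subtract that drift, and match the old anaesthesia, spacers, larval stage and body region.

4. The laser output may have changed. Saved settings do not guarantee the same energy after servicing or realignment. If you see bubbles or larger wounds, find the lowest power that cuts cleanly.

If the old movies are missing, have a colleague independently analyse yours and cut a few larvae alongside you. Keep your fifteen, as they may only need reanalysis, and base comparisons on your own contemporaneous controls.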